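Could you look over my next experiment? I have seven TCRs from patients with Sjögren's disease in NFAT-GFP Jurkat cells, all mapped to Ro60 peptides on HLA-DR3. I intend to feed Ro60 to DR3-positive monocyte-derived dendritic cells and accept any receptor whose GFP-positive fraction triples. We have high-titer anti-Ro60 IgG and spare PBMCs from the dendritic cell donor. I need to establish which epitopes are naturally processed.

Drop the tripling rule. Your dendritic cells contain their own Ro60, and if they present it, a true autoreactive receptor may be nearly saturated before you add any.

Put anti-DR or isotype, at 10 µg/mL, on unloaded as well as loaded cells. Run three presenters side by side, culturing 50,000 reporters overnight with 50,000 dendritic cells, 50,000 monocytes or 300,000 PBMCs.

For loading, preincubate Ro60 with patient IgG for an hour (final concentrations 2 and 20 µg/mL), and feed dendritic cells during overnight LPS maturation. Include reporter alone, free Ro60, patient IgG alone, Ro60 with healthy IgG, peptide and an irrelevant TCR.

Calculate loaded minus unloaded percent GFP, then unloaded isotype minus unloaded anti-DR, judging both against replicate variation and the irrelevant TCR. A blockable loading effect shows processing. If the second difference is large, keep the receptor and look for its loading effect on monocytes or PBMCs.

Evidence on how often this happens is sparse. Confirm any case with Ro60 knockdown and further donors sharing only DR3.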